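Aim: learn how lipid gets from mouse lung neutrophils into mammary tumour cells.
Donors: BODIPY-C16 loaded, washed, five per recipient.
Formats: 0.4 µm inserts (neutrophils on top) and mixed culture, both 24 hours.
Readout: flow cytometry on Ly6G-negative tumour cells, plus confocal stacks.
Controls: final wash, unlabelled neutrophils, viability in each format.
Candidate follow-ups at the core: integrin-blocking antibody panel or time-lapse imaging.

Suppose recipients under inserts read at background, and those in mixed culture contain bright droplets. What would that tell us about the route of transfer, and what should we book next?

An insert keeps the two cell types apart, but does it pass everything a neutrophil releases? Lipid can leave as albumin-bound fatty acid, small vesicles, large vesicles, droplets or fragments of dying cells. A 0.4 µm membrane should pass the first, may hinder the second, and will retain much of the rest. With neutrophils on top, large carriers would stay in the upper chamber even if tumour cells could readily take them up without meeting a neutrophil.

Background readings under the insert therefore argue against efficient transfer by freely diffusing label, but they do not establish a need for contact. Mixed culture permits contact, admits large particles and shortens the distance all at once.

Could the bright signal be an artefact? The final wash addresses leftover dye, and unlabelled neutrophils address autofluorescence. Ly6G gating and droplets seen inside cells in confocal stacks make adherent neutrophils an unlikely explanation. Your viability measurements would expose a gross difference between formats, although similar death in both could still produce fragments that reach recipients only in the mixture.

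Would either core booking settle this? The integrin panel presumes that adhesion matters, and a positive result could also reflect blocked vesicle uptake or altered neutrophil activation. Time-lapse imaging could show cells touching while missing the faint particles that actually deliver the lipid.

I would hold both bookings and first transfer medium from loaded neutrophils cultured for 24 hours. Remove the cells with a gentle spin, around 300 g, confirming that none remain. Give tumour cells either that unfiltered supernatant or a portion passed through the same 0.4 µm membrane, keeping the equivalent of five donors per recipient.

If unfiltered medium produces droplets, contact is unnecessary, and loss of activity on filtration would make isolating the retained carriers the next job. If neither portion works, contact or very short-range release becomes more likely, and I would then book time-lapse imaging ahead of any integrin panel.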